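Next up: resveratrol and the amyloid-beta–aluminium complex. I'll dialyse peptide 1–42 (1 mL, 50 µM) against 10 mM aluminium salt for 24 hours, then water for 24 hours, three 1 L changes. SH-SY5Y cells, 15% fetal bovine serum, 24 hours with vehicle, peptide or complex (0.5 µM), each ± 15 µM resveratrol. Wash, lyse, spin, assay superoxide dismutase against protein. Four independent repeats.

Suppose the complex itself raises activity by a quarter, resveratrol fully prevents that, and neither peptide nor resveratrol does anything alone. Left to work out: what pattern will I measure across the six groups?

The main thing to weigh is whether aluminium carried over from dialysis could shift superoxide dismutase activity independently of the complex. You start with 10 mM in about 1 mL, and each 1 L change dilutes freely diffusible metal up to a thousandfold. Even if each achieved only tenfold, you would have 10 µM left, falling to 0.1 µM after the hundredfold dilution into medium. Some hydrolysed aluminium could stay in the bag, but the starting salt solution is acidic and largely soluble, and transferrin and other ligands in 15% serum will bind traces. An independent effect would probably need far more than you are likely to deliver.

Resveratrol could also interfere with a superoxide-based assay by scavenging, but washing and dilution into the assay should leave little, and it would tend to raise apparent activity, including in the resveratrol-only group.

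You should therefore measure one raised group. With vehicle set to 100% activity per milligram of protein, expect about 100% for resveratrol alone, 100% for peptide, 100% for peptide plus resveratrol, 125% for the complex, and 100% for the complex plus resveratrol.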